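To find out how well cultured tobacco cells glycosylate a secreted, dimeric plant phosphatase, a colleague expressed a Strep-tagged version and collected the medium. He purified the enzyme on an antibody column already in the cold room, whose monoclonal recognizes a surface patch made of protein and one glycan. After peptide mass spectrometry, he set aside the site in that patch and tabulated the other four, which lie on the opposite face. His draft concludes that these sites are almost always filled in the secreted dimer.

The antibody needs a glycan in order to bind, so the column may have chosen which molecules reached the spectrometer. Dropping the site within the epitope does not undo that choice. Molecules that bind well can also be better glycosylated on their opposite face, and the overestimate can reach about 20 percentage points or more. Support for that figure is slim and does not come from this enzyme, so he should measure the difference himself.

He should grow at least two independent cultures and divide each harvest between his antibody column and Strep-Tactin resin. The tag eluate then needs gel filtration to isolate dimer, with a native gel to confirm its size. Both samples should receive the same digestion and analysis, with occupancy taken as the glycosylated share of each peptide's total signal. Comparing the routes one site at a time will show whether any gap exceeds the variation between cultures.

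His conclusion should rest on the tag-purified dimer. Until then, the draft should label its values as antibody-captured enzyme and say that empty sites may be considerably more common overall.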